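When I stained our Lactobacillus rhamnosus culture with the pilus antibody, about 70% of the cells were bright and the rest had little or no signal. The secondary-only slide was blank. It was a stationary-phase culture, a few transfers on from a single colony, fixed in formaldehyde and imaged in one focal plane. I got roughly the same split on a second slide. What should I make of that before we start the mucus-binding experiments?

The split is probably real, and I'd find out whether it's inherited before measuring binding. Your blank excludes secondary antibody background, but a second slide only shows that this one culture stains consistently. There are three explanations to consider:

1. Pilus display may vary between cells or with growth phase. If so, fresh clones will give mixed populations again, and you should standardize the medium and harvest density.
2. A nonpiliated variant may have spread during transfers. In strain GG, the spaCBA pilus region is flanked by insertion sequences and can be deleted. Some clones will then stay entirely dark, and you should restart from a verified positive one.
3. Handling or imaging may hide pili. Spin gently, avoid vortexing, and take a short z-stack to catch signal outside your focal plane.

To separate these, streak the current culture and stain ten to twelve clones in exponential and stationary phase, alongside a culture fresh from the freezer. Test dark clones by PCR for spaC, or your strain's equivalent, with a housekeeping control. A missing product points to deletion, though a positive doesn't exclude smaller mutations.

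If every clone returns to about 70%, accept that as your baseline and go ahead, staining each assay's input. Keep any stably dark clone as a negative control, and stain the mucus-bound fraction too, since pilus-dependent binding should enrich bright cells.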